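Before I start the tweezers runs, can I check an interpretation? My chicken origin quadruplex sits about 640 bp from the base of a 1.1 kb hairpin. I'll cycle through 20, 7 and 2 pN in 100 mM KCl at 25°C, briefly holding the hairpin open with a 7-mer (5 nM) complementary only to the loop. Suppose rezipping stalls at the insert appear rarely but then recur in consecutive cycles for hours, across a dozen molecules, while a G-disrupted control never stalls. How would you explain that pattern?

I'd read that as a quadruplex that folds rarely but is very long-lived once formed. It can only fold while the hairpin is open, so each cycle gives it a brief chance. Once folded, it survives both closure at 2 pN and reopening at 20 pN, stalling the fork at the same position until it finally unfolds.

Could the 7-mer be responsible? It binds at the loop, roughly 460 bp away, leaves far too quickly to persist for hours, and is also present with your stall-free control.

So count each run of stalls as one folding event. Open time between runs gives the folding rate, and run length gives the lifetime under your cycling conditions.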